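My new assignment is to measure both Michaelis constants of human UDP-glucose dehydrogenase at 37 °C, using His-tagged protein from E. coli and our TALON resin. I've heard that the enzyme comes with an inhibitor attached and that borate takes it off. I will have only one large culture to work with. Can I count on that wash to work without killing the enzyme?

I can. For the human enzyme on TALON, the wash removes UDP-4-keto-xylose and its lag while preserving activity. Another resin or homolog would need checking, but I'm using neither.

Dialysis alone would leave the inhibitor bound, roughly doubling my apparent UDP-glucose Km. It is also the likely culprit behind a much larger increase for NAD+.

So before eluting, I'll pass glycerol-free 50 mM sodium tetraborate, 100 mM NaCl, pH 9.2, over the column until the 260 nm peak has come and gone. I'll put the whole batch through it.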